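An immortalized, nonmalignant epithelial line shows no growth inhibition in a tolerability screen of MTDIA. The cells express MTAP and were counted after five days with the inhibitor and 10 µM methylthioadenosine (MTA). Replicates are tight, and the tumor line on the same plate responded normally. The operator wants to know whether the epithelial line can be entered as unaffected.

**Possible cause:** The exposure may have ended too soon. Cells that look unaffected for five or six days can show nanomolar sensitivity at twelve, however well the control performed. Temporary compensation through increased MTAP is one possible reason.

**Action:** Enter the result as unresolved and repeat it as follows.

1. Schedule 12 days or more, changing medium and additives every 48 hours.
2. Test a wide dose range from about 1 nM with 0, 10 and 20 µM MTA, each with its own drug-free control. Sensitivity can be far greater at 20 µM than at 10 µM.
3. Count an aliquot on days 4, 8 and 12, and expand the rest so that controls keep growing.
4. Calculate treated-to-control ratios, accounting for cells removed, and read the IC50 at 0.5.
5. Repeat erratic readings and prolong treatment while the IC50 falls. The timing is not established for nonmalignant cells.

**Acceptance:** Record "unaffected," with duration and MTA level, only if every curve stays flat. An early MTAP blot cannot substitute for the full run.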